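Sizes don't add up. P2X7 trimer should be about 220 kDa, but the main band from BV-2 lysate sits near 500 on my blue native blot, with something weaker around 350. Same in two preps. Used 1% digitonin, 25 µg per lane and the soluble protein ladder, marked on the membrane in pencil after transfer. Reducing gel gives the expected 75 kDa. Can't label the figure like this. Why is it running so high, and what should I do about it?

Your 500 kDa band is most likely the trimer. Membrane proteins carry detergent, lipid and Coomassie that soluble standards don't, and often run at around twice their protein mass, especially in digitonin. The 350 band could then be a dimer from partial dissociation or a trimer carrying less lipid. The other possibilities are a bound partner in the upper band or antibody cross-reactivity, although your reducing gel makes the latter less likely.

The quickest test is to take the complex apart. Split one lysate and add 0, 0.05, 0.1, 0.5 and 1% SDS for 30 minutes at 37°C, with one more aliquot given 1% SDS plus 50 to 100 mM DTT. Run these on blue native, leaving a gap beside the untreated lane. A trimer should give way to two faster species, dimer and monomer, so you can count subunits without trusting the ladder. If the 350 band matches the middle rung, that supports a dimer.

On the same gel, compare 1% and 2% digitonin with 0.5 to 1% DDM. A modest downward shift in DDM with the same three rungs fits a smaller detergent belt. A discrete jump from 500 to 350, with that band still yielding dimer and monomer, means both contain trimer and the upper carries extra lipid or a partner. Only then would I consider immunoprecipitation and mass spectrometry. If it stays ambiguous, crosslink cells with about 1 mM BS3 and look for roughly 75, 150 and 225 kDa on a low-percentage SDS gel. A knockdown lane will settle specificity.

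For the figure, mark the ladder positions as soluble standards and label the band "P2X7 complex, apparent mass ~500 kDa", explaining in the legend that bound detergent and dye slow migration. Once the dissociation series supports it, relabel it as trimer and show that series alongside.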